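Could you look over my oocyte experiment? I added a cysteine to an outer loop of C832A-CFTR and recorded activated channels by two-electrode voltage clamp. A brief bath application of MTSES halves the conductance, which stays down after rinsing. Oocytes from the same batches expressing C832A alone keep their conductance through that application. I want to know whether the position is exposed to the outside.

Your reagent is outside the cell and barely crosses membranes. C832A causes trouble with cytoplasmic application, where 50 µM MTSES inhibits strongly and irreversibly, and MTSET can lastingly double or triple current without any added cysteine. Labs disagree on such effects, so checking the parent matters, and yours is unaffected.

Proceed normally. Divide conductance after rinsing by conductance before treatment for each oocyte, then compare mutant with parent across batches. A reproducible, mutant-specific decrease supports external exposure. Reversal by DTT would further support disulfide formation.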